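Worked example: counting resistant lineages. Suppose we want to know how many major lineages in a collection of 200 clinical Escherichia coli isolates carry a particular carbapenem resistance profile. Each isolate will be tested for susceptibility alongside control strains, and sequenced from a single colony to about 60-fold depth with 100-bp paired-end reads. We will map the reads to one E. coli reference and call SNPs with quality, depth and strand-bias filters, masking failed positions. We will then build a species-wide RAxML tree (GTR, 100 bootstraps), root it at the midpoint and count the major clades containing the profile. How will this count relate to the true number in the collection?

Your count depends on identifying the resistant isolates and placing them in the right clades, so consider what differs between those isolates and the reference. Carbapenemase genes often sit on plasmids that the reference lacks, and their reads would go unmapped. That would matter if you inferred resistance from the alignment, but you measure it by susceptibility testing, so those isolates still count.

Lineages also differ in their distance from the reference. Distant ones lose more reads and have more positions masked, and this error won't cancel, because it falls unevenly across the tree. To change your count, however, it would have to erase the signal separating major lineages. E. coli core genomes differ by only a few percent at most, which 100-bp reads generally tolerate, and 60-fold depth should leave tens of thousands of informative sites or more. Masking also avoids filling uncertain positions with the reference base. Some branch lengths may shrink, but major clade membership should hold.

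Recombination and midpoint rooting could distort the deeper branching, since the model assumes one shared history and the rooting assumes roughly similar rates. Across the species, though, genome-wide signal normally recovers the major groups despite recombination. Moving the root leaves the underlying splits unchanged, and a root falling within a group would be easy to notice. These effects would matter much more for reconstructing transmission or ordering acquisitions.

You should therefore expect the count to match, or come very close to, the true number of major lineages carrying that profile in your collection. Define what qualifies as a major clade before overlaying resistance, and inspect any weakly supported assignment that alone adds a clade. The result counts lineages containing the phenotype, which may differ from the number of times resistance was acquired.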